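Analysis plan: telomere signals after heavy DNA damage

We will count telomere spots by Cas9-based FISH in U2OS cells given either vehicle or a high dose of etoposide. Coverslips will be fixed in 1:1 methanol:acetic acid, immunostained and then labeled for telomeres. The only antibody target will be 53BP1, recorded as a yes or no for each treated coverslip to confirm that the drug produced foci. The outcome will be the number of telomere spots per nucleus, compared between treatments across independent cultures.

The order of fixation matters when the result depends on histone staining or on the number and brightness of repair foci. In U2OS cells, this acid mixture removes most γH2AX foci if it precedes the antibodies, and it leaves 53BP1 foci fewer and fainter. Such measurements call for methanol fixation and completed staining before any acid.

Our antibody has only to show that 53BP1 foci formed after heavy damage, and those foci remain visible in acid-fixed cells. The quantitative outcome comes entirely from FISH, for which this fixative is intended. Rearranging the protocol would therefore change neither decision that we need to make.

Because staining results vary among laboratories, we will confirm on the first treated coverslip that our antibody shows foci, as part of the planned drug control. We will report that control only as present or absent. We will fix in methanol:acetic acid first as planned, apply one spot detection threshold to both groups, and compare telomere counts with the independent culture as the unit of replication.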